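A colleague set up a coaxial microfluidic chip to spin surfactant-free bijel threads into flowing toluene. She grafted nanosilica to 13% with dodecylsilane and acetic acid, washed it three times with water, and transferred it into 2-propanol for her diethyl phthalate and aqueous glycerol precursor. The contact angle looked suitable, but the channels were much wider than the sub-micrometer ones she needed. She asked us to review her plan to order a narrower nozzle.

Change the particle workup before ordering hardware. Three washes leave the dispersion near pH 3, and the silica stays weakly charged after entering alcohol. While it is still in water, add 0.1 M NaOH to a measured pH of 7–8, aiming for 8 at this grafting level. Then centrifuge and redisperse it in 2-propanol twice. Expect roughly tenfold finer channels, although contact angles barely move and extra charge might seem likely to hinder adsorption. The mechanism is unproven, so confirm the improvement by imaging across a thread from the existing chip.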